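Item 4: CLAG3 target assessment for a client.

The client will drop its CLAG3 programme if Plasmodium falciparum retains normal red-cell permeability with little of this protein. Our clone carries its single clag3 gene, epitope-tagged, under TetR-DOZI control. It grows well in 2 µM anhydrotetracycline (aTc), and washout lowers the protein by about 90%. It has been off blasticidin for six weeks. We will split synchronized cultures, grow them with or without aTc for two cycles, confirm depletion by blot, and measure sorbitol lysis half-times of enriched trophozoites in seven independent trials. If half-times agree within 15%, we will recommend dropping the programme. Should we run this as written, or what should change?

The programme would be dropped on a null result, so the question is what else could make these half-times agree. Failed depletion is covered by the blot. Carry-over of old protein is unlikely after two cycles, and a switch to the other clag3 paralogue is excluded because the clone has only one. Synchronization and enrichment limit stage effects, and seven independent trials should give reasonable precision for a 15% margin.

Blasticidin deserves a thought because it can select parasites with silenced clag genes and reduced channel activity. Six weeks without it makes a lingering effect less likely, although it does not demonstrate recovery.

The serious gap is that the aTc-fed clone is being treated as normal. Its locus carries a tag and regulatory aptamers, either of which could reduce CLAG3 abundance or function even when fully induced. The 90% reduction is measured from that unknown starting point. If the induced clone has already lost most of its CLAG3-dependent transport, both arms could lyse equally slowly through the remaining channel activity. Good growth does not exclude this, because rich medium can support parasites with substantially reduced permeability. The design could thus meet its criterion while both cultures are abnormal, and the client would abandon the target for the wrong reason.

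More replicates cannot repair that. The unmodified parent supplies the missing definition of normal, and growing it with and without aTc also reveals any direct effect of the inducer.

Do not run it as written. Add the unmodified parental line, with and without aTc, to all seven trials. Recommend dropping the programme only if the depleted clone's half-time is within 15% of the parent's as well as its own induced control. An already impaired baseline is an unproven risk, but I am confident the present design cannot detect it.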